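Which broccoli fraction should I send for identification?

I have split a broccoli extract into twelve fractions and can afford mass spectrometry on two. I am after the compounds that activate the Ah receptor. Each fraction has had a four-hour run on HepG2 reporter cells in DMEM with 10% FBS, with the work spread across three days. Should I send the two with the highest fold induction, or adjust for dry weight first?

Retest before choosing, because those scores may partly reflect the day. Even DMEM kept dark can push this reporter a few hundred times above phosphate-buffered saline (PBS), and FBS suppresses that inconsistently. Adjusting for weight cannot repair a shifting denominator.

Rinse the cells and expose them to all twelve fractions side by side for four hours, in calcium- and magnesium-free PBS and separately in pure adult human serum. Divide by solvent-matched vehicle in the same fluid. The order can flip between fluids, so if the leaders differ, send the best from each.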